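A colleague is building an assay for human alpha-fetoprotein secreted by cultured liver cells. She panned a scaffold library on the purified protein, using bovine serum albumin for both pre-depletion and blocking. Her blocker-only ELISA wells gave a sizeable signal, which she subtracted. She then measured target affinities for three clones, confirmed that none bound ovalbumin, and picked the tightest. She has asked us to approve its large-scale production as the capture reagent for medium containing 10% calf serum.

Production should wait for a titration against bovine serum albumin. Albumin is often a convenient unrelated control, but it belongs to the same structural family as alpha-fetoprotein. Pre-depletion does not establish that albumin binders were removed, and her tightest clone could bind both proteins equally. Albumin will vastly outnumber the analyte in her medium, so even weaker binding could occupy the capture surface. The ovalbumin result says nothing about this.

She should first list the proteins in her blocker and medium and identify target relatives by fold and sequence. She should then revisit the unsubtracted ELISA readings from each round. The signal she removed as background may have come from cross-reactive phage.

The decisive experiment is to titrate all three clones against purified bovine albumin and the target side by side. For micromolar or somewhat tighter binders, twofold steps from about 0.08 to 10 µM are a reasonable start, extended downward if responses saturate. At the top concentration, she should also test an unrelated protein encountered during selection, if there was one, and a protein with a charge similar to the target's. The unselected scaffold should go through the whole panel.

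For each clone, she should report Kd(albumin)/Kd(alpha-fetoprotein) from the same orientation and fitting model. A ratio near one rules it out. A Kd above the tested range is approximate, and oligomeric binders on dense surfaces give apparent values that may shift in a capture format. Albumin binding with negative unrelated controls and a negative parent suggests a shared epitope. Broader binding suggests stickiness.

There is little evidence on how often depletion fails, so her clones may yet pass. She should choose on selectivity as well as affinity and confirm recovery of target added to complete medium. If none is adequate, she should change blocker, counter-select with purified albumin and repeat the measurements before scaling up.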